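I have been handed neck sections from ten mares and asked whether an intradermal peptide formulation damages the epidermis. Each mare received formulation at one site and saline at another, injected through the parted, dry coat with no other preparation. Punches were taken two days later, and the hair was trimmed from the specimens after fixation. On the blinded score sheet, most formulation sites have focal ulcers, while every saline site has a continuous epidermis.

Could anything besides the injections have broken the surface? Horse skin that was shaved and scrubbed with antiseptic a few days before biopsy can carry microscopic ulcers while looking normal, and these can obscure a treatment effect. These mares, though, were injected through the coat, and hair came off only once the tissue was fixed. That source of injury is absent, and the intact saline sites agree. I will make the ordinary paired comparison within each mare and report the excess ulceration as an effect of the formulation.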